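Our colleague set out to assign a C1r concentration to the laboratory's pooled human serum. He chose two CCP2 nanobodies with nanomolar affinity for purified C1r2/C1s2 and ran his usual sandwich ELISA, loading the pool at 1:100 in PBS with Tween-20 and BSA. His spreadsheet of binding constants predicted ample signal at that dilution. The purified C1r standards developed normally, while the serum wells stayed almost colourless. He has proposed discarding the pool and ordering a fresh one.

He should keep the pool and repeat the plate with 5 mM EDTA in the diluent. Pale wells are compatible with tens of micrograms of C1r per millilitre, because the protein circulates inside calcium-dependent C1, where its partners probably shield the CCP2 region.

Neither of his grounds for expecting signal excludes this. The affinities describe one nanobody at a time meeting a tetramer that lacks C1q. The spreadsheet cannot establish that C1 actually falls apart in diluted serum, and using PBS does not remove the calcium that serum brings with it.

For the repeat, he should include 1 mL of 0.5 M EDTA per 100 mL of PBS with 0.05% Tween-20 and 0.5% BSA. Both the standards and a serum series starting at 1:100 go into this buffer, followed by two hours on the plate at 37 °C.

Shielding is an inference from limited experience, so he should run his original diluent alongside. A gain in the pool but not the standards would support it. Before assigning a value, he needs consistent dilution-corrected readings and near-blank C1s and C1r-depleted controls.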